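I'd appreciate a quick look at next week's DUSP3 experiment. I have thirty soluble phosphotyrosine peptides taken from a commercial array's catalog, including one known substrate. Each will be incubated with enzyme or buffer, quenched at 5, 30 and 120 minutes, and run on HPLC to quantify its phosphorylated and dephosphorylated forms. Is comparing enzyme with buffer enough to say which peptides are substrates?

Your HPLC runs measure the dephosphorylated product itself, so that comparison is enough. Inactive-mutant slides and stripping washes belong to antibody-stained arrays, where a spot can fade although its phosphate remains. Your peptides come from an array catalog, but no antibody is involved in reading them.

Run the experiment as planned, quenching with trifluoroacetic acid at 1% final concentration. At each time, calculate conversion as product / (product + remaining phosphopeptide), using the known substrate to confirm enzyme activity. Name as substrates the peptides whose product accumulates above the buffer control.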